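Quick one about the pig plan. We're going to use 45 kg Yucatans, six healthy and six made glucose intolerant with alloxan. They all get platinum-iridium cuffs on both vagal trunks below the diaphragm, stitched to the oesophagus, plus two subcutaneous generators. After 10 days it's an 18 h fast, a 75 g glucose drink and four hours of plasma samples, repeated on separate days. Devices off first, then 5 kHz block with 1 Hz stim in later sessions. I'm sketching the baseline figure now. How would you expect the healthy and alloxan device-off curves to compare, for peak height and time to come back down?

With cuffs on both vagal trunks, device-off isn't quite the same as unoperated, because handling those nerves can slow gastric emptying and flatten an oral glucose curve. But the nerves are intact, they've had ten days to recover, and both groups get the same surgery. Any remaining effect should be small beside the loss of beta cells, so I'd draw the alloxan curve clearly higher, later and broader.

Your drink is about 1.7 g/kg, which healthy pigs clear easily. As rough figures for the sketch, start them at 60–80 mg/dL, peak at 100–140 around 30–60 minutes, and bring them back to baseline by about two hours, perhaps with a slight undershoot.

Start the alloxan group at normal or moderately raised fasting glucose and peak at roughly 200–300 mg/dL around 60–120 minutes. With little early insulin, they should take three to four hours to come down, and some may still be elevated at the last sample. Give that curve wider error bars, since the surviving beta-cell mass varies considerably between pigs.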